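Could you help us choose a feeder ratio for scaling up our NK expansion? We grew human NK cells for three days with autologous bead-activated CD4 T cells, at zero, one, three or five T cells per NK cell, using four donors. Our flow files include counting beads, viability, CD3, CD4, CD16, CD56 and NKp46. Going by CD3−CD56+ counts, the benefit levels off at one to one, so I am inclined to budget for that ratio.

Ranking ratios by CD3−CD56+ counts is standard, but it misses NK cells that have picked up CD3 from their feeders. The missing share can reach a third or more, and if it grows with feeder number, it could create your plateau. Reanalyse before you budget.

In every file, gate live singlets tightly and select CD56+ cells that express either NKp46 or CD16. Look at CD3 and CD4 last. Retain negative and dim cells, and remove only those as bright as the feeders in that well. Do not borrow the cutoff from your feeder-free wells or add a CD4-negative gate, because these NK cells can be CD4-dim too.

Recalculate yields with the beads and rank the ratios again. For each donor and ratio, 1 − (strict count/inclusive count) shows what the old gate missed.

This dye-free gate has little direct validation, so repeat the leading ratios with NK cells labelled with CFSE before mixing. If the plateau persists in the labelled counts, one to one is a sound choice.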